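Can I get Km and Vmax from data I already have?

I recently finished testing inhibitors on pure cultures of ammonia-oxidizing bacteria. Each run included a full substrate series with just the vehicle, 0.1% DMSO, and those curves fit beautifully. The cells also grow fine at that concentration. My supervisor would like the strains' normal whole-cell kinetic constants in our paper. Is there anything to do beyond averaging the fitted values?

Yes, you need reference curves without DMSO. At 0.1%, it can pull both apparent Km and Vmax down by something like a tenth to a third, even though the cells grow happily. Nitrosospira multiformis looks more vulnerable than Nitrosomonas europaea. Your fits won't warn you, because the plateau drops while low-substrate rates hardly move. Labs don't all see the same thing, so test your strains instead of applying a correction factor.

1. Label your current values as solvent-specific and probably low.

2. Wash about four independent cultures per strain and split each between solvent-free medium and 0.1% DMSO. Run both series to saturation together. Add 0.05% and 0.2% if you want to see dose dependence.

3. Keep pH and temperature fixed, and specify whether Km means total ammonium or free ammonia. The free fraction is 1/(1 + 10^(pKa − pH)), with pKa about 9.25 at 25 °C or 9.15 at 28 °C.

4. Fit v = Vmax × S/(Km + S) to every curve individually. Within each culture, divide the DMSO estimate by the solvent-free estimate for each parameter. Comparing only Vmax/Km can conceal the change.

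5. Take natural logs of the ratios, calculate mean ± t × SD/√n, and exponentiate. For 95% intervals with four cultures, t is 3.18.

6. Reuse your old controls only if both intervals sit wholly within the error you can accept. A nonsignificant difference won't do, since noisy data can produce one too.

7. Publish the solvent-free means with confidence intervals across cultures. Those intervals describe precision, so state the solvent bias separately.

If you go on to study inhibition mechanisms, dissolve the compounds directly in medium as far as solubility permits. Where solvent is unavoidable, use the same minimal amount at every dose and include both solvent-only and solvent-free controls.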